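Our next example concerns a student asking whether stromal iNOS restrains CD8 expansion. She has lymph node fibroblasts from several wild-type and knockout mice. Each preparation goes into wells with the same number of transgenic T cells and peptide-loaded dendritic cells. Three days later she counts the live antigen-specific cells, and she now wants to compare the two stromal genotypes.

You will remember that such counts can mislead in marrow chimeras. Irradiated iNOS-deficient hosts may fail to trap circulating lymphocytes, making poor recruitment look like poor expansion. But look at how her T cells arrived. She pipetted equal numbers into closed wells, so recruitment cannot differ, and there is no node swelling to verify.

She should average replicate wells for each donor mouse, compare log counts between genotypes, and report the fold difference with its confidence interval. More cells with knockout stroma indicates suppression in culture, although a dish may exaggerate its strength.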